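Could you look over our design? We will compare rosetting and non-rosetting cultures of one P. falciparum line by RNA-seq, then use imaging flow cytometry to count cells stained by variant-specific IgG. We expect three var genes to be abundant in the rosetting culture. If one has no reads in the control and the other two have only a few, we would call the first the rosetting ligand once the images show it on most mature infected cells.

Take all three forward, since all would be abundant and enriched. Deeper sequencing detects rare transcripts better than a small clone set, but a few control reads don't disqualify an adhesin. An exclusive variant can stain on nearly all mature infected cells while rosetting depends on one transcribed weakly in the control. Better images still show only staining.

Make each NTS-DBLα and measure its binding to uninfected erythrocytes by flow cytometry, beside known binding and non-binding domains. Then compare IgG against each for rosette disruption at 0.1–100 µg/ml for one hour at 37°C, including irrelevant and non-immune IgG.

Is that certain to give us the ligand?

No. These assays can separate variants that staining cannot, but antibodies against a true binding domain have failed to block in at least one case. Your favourite may also be right, since the misleading pattern is known from only one cultured line. If nothing blocks, use erythrocyte binding as your main evidence. Keep every binder, drop a variant that fails both assays when a rival passes, and make your firmest assignment where binding and disruption agree.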